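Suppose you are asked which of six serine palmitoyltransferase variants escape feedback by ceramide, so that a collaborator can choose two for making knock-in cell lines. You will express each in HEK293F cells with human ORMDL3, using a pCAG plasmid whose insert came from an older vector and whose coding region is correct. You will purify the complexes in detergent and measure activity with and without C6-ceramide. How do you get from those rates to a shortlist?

A hurried analysis could call all six variants unregulated when the fault lies in the ORMDL3 plasmid they share. In this vector and cell line, one 14-nucleotide cloning remnant before the start codon makes most ORMDL3 run as a faster band, apparently shortened at the N-terminus. That protein still assembles with the enzyme, so your purification looks fine. Yet the complex is about twice as active and ignores ceramide. Sequencing only the coding region gives you no warning.

So begin by reading the sequence just upstream of the start codon, looking for bases carried over from the older vector. If the remnant is there, reclone through a restriction site that leaves out all 14 nucleotides. Keep asparagine 2 as you design the junction, because changing it to alanine nearly abolishes inhibition.

Next, confirm that you have a single full-length band, and assay the wild-type enzyme. Saturating C6-ceramide should lower its activity by a little over half. That is the response against which you judge each variant.

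What if you want to keep an old construct? Prepare its product beside a remnant-free version and a deliberate truncation lacking the first 16 residues, and use a gel that separates those two controls. Assay with and without ceramide as well, since a gel can miss a single-residue change. If old and clean versions give one full-length band and the same regulation, keep the old one. If recloning removes a lower band or restores inhibition, switch. If a lower band persists, identify its N-terminus by mass spectrometry.

This comparison tells you whether recloning helps, but it does not tell you why. Translation probably starts at an internal site, although proteolysis has not been excluded. Removing the remnant works in either case. Get the wild-type complex responding first, then shortlist the variants that respond least with that same ORMDL3 construct.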